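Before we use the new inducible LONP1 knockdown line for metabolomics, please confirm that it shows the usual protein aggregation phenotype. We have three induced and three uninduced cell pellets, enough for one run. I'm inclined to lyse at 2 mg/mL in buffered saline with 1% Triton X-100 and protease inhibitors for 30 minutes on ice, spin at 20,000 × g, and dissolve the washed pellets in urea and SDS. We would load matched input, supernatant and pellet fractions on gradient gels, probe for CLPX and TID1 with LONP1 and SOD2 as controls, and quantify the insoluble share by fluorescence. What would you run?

With material for only one run, my main question is whether this fractionation could hide real aggregates or create false ones. Triton at 1% should comfortably dissolve mitochondrial membranes at 2 mg/mL protein, releasing soluble matrix proteins while leaving aggregates largely intact. Small oligomers may stay in the supernatant at 20,000 × g, but that would only understate the shift, and I don't need complete recovery to confirm the phenotype.

Starting from whole cells means that nuclei and cytoskeleton will also pellet, with some risk of trapping soluble protein. The wash should limit that, and SOD2 will show whether matrix contents are being carried down generally. Isolating mitochondria first would cost scarce material for little gain, since the antibodies already supply the specificity. Some CLPX could sediment with nucleoids even in healthy cells, but the uninduced samples give me that baseline.

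Losing a protease could also raise total CLPX or TID1, making the pellet band stronger without any change in solubility. Matched inputs and a fluorescence measurement of the insoluble share separate those possibilities, and urea with SDS should recover the aggregated protein. Weak depletion is the likeliest reason for a negative result, and I can't predict that in a new line, but the LONP1 blot will tell me whether it applies. None of these concerns calls for another condition.

I'll run all six pellets as planned and calculate pellet signal over pellet plus supernatant for each protein. If LONP1 is clearly depleted and CLPX and TID1 move consistently into the pellet while SOD2 stays mostly soluble, I'll consider the phenotype confirmed and take the line into metabolomics.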